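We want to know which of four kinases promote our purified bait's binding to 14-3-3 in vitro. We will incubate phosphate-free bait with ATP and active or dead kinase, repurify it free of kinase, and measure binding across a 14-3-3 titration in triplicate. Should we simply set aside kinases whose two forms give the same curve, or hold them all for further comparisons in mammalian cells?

Pre-existing phosphorylation would be most people's worry, but your bait starts without any.

Your design does resemble those in which a fallback disguises a loss, as when an uncoordinated mouse crawls along a beam as quickly as a healthy one walks. In yeast two-hybrid assays, a dead kinase can probably hold bait and 14-3-3 together, hiding the contribution of catalysis. Hits of that kind must stay undetermined until active and dead forms are compared for phosphorylation and binding in mammalian cells.

For that to happen, the kinase must be present when the partners meet, and yours will already be gone. Matching curves therefore mean that its activity made no detectable difference to binding under your conditions. Take the first option. Run the titrations, advance kinases whose active form strengthens binding beyond replicate variation, and set the others aside as having no detected effect.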